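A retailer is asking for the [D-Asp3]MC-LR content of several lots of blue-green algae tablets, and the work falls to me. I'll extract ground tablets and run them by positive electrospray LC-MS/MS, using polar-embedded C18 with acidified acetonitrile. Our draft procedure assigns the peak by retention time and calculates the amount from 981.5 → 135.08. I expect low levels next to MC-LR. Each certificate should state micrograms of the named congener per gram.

The certificate names one compound, but the draft procedure can count several. The dmAdda variants lack a methyl on the Adda backbone instead of at residue 3. They have the same precursor and 135.08 fragment, and they overlap the analyte on this column type. Even a tiny share of total microcystins can outweigh a scarce analyte. That problem is known from engineered E. coli extract. Evidence for the variants in a supplement is limited, so I must find out from these tablets.

A clean standard tells me nothing about the lots, and an ion ratio may miss the problem depending on the ions chosen. My steps will be these:

1. I'll run a real extract of each lot alongside the [D-Asp3]MC-LR standard, fragmenting 981.5 in both.
2. I'll identify the analyte by all three of 539.3, 375.2 and 599.4.
3. I'll overlay 553.3, 361.2 and 585.3 across its peak. If they rise together beyond anything the standard shows, the variants are there. This comparison matters most. I need the whole set, since [Dha7]MC-LR also gives 361.2, and an O-demethylated Adda variant gives the other two.
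4. If I can get high-resolution time, I'll also look for 121.1011, which flags the variants even when 135.1168 is present.
5. For affected lots, I'll try 539.3 as quantifier and 375.2 as qualifier. They work for identification, but their quantitative performance isn't established and they're weak at low levels. I'll have to validate them, including quantitation limits, on our instrument.
6. I'll inject a [Dha7]MC-LR standard to confirm that it separates, because it gives 539.3 as well.

Lots with no variant fragments at adequate sensitivity can be reported by the draft procedure. For any lot that shows them, the certificate will read "[D-Asp3]MC-LR plus overlapping isomers" until my selective transition is validated.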